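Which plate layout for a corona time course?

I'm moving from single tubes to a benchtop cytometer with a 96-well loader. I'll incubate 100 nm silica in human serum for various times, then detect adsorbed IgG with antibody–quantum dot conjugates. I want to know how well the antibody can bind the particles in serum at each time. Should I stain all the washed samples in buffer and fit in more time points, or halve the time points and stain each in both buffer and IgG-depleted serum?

Take the second layout. For corona IgG on this silica, 50% human serum gives only about 5–20% of the buffer signal, even with free IgG depleted. A plate loader doesn't change that, so a buffer-only time course would greatly overstate the binding you care about.

1. Set scatter thresholds to exclude free probe. Start with silica at 1 mg/mL and raise the concentration until side scatter clears background. You are deliberately illuminating many particles per event.
2. Use that concentration in every well. Each event sums its particles, so uneven recovery from washes would look like a change in labelling.
3. Split each time point between buffer and 50% IgG-depleted serum, and titrate the probe in both. Include probe-only blanks for each medium.
4. Incubate for one hour at 37 °C with agitation.
5. Read without washing, subtract the blanks and compare plateaus. Wherever they agree, keep the buffer value.

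Where signal drops, run two controls that change the order of addition, matching particle concentration again after the washes.

6. Give particles an hour in depleted serum, wash them and label in buffer. A low reading points to lost epitopes or lasting coverage.
7. Label other particles in buffer, wash them and read in depleted serum. A low reading points to optical interference or loss of bound probe.

If both controls match the buffer sample, serum hinders binding while it is present. That is the known pattern for IgG on polystyrene, and these wells will tell you whether your silica follows it. Loosely associated proteins probably screen the epitopes, although serum could instead foul the probe or occupy it with leftover IgG.

Give up the extra time points, reserve wells for the controls, and plot two curves, each labelled as binding of your probe in that medium.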